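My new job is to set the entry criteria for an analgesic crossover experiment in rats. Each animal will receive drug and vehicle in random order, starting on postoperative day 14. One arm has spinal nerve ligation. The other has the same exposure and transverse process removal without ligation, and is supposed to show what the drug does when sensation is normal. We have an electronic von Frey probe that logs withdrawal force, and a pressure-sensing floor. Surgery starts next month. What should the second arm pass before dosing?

Most people would ask for baseline withdrawal force and an even stance. But the probe reading ends when the paw lifts, so it never tells me how strongly a rat reacts to greater forces. Two weeks after this operation, shams can pass both checks and remain hyperalgesic. I could then mistake relief of surgical hyperalgesia for an effect on normal sensation. I need to grade reactions well above threshold.

1. I will add age-matched naive rats and test both hind paws of every animal before surgery and on day 14, before dosing.
2. I will use ascending filaments from about 0.008 to 100 g, five applications each, at least five seconds apart, noting any that passively lift the paw.
3. I will record no response as 0, contraction without movement as 1, withdrawal as 2, moving the body away as 3, and licking or biting as 4, then average by filament.
4. I will find threshold by linear interpolation at a mean of 1.2.
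5. I will take the area under max(mean score − 1.2, 0) from each paw's preoperative threshold to the strongest filament. Fixed limits and a fixed force scale keep formerly innocuous forces out.
6. I will subtract the preoperative area from the day-14 area and set negatives to zero. That inflates even naive means, so I will inspect signed changes too.
7. I will compare the three groups by Kruskal-Wallis and Dunn's tests, reporting threshold and stance separately. Ligated paws should score high, and opposite paws should show no excess.

The arm counts as recovered only if the sham-minus-naive confidence interval rules out a meaningful excess, judged from naive test-retest variation. Failing that, I will call them surgical controls or retest at four weeks. The evidence is thin and varies between labs, so I must check this in our animals.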